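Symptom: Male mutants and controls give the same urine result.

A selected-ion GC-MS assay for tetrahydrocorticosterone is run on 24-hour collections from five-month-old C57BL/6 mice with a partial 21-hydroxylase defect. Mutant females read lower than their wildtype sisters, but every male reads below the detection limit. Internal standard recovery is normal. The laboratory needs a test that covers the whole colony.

Cause: Tetrahydrocorticosterone is undetectable in males regardless of genotype. Reserve it for supporting evidence in females.

Remedy: Switch to tetrahydroprogesterone carrying three further hydroxyls (tentatively 6, 11 and 16), which rises in mutants of either sex. Human-derived target lists omit it because mice hydroxylate their excess progesterone so extensively. Reacquire full scans and compare same-sex groups, starting from the predicted methyloxime-trimethylsilyl ions, m/z 683, 652 and 562. Tetrahydrocortisol shares these, so inspect retention index and the whole spectrum. Diagnostic accuracy is unestablished, so validate sex-specific cutoffs in additional genotyped mice.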